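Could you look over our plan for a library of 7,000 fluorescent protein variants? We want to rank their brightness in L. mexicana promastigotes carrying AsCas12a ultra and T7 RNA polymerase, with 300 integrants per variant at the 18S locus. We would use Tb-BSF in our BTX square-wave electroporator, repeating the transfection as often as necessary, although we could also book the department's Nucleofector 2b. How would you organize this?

Book the 2b and use the Lonza Basic Parasite kit. On that machine, its protocol beats Tb-BSF about twentyfold in your cells and reaches around 1%, saving many repeats. You can't assume those figures for the BTX.

Suspend 10⁸ cells in 100 µL of kit reagent. Add 20 µL of water containing linear donor and crRNA-4 template, 10 µg apiece, and apply X-001 once in the supplied cuvette. Measure the yield of one library cuvette by immediate limiting dilution. If it is near a million, run three to cover your 2.1 million integrants.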